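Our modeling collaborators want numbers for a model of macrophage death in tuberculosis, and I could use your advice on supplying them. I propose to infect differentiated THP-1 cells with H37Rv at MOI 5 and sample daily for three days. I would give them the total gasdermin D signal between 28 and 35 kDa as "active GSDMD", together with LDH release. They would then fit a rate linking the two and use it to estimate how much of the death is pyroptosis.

Your 28–35 kDa window spans two different bands. In this infection, THP-1 cells produce a GSDMD doublet at 30–32 kDa. Both members react with two different antibodies, but only the upper co-migrates with the pore-forming fragment. Any rate fitted to the total would silently treat them as one species. I would build the dataset as follows.

1. Make a positional standard from differentiated THP-1 cells, using 4 hours of LPS at 100 ng/mL followed by 30 minutes of nigericin at 20 µM. Freeze enough aliquots for the whole project.

2. Put each replicate time course on one 12% Bis-Tris gel, with matched uninfected lysates and the standard. Run it far enough to separate the pair. A standard on another gel cannot assign your bands.

3. Using an unsaturated image, measure each band in its own box, subtract background, and normalize for loading.

4. Enter the band that aligns with the standard as "canonical N-terminal fragment" and the other as "unassigned". Drop the word "active". The lower band might come from a different cut, or might be the usual fragment trimmed or modified afterward, and its ability to form pores is unresolved.

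5. Ask for the fit to be run on the canonical band, then repeated with both included. The sum could overestimate canonical cleavage and the single band could underestimate it, so report whether the conclusion changes.

6. Test the link to death separately, for instance by comparing LDH release in infected GSDMD-knockout and control cells. Even the matching band shows only cleavage. In M. tuberculosis-infected THP-1 cells, the GSDMD inhibitor disulfiram at 20 µM does not reduce death. Nor does deleting caspase-4/5, although that markedly lowers IL-1β secretion.

Send your collaborators the two band measurements as separate variables, and have them leave out the pyroptosis estimate unless the dependence test supports it.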